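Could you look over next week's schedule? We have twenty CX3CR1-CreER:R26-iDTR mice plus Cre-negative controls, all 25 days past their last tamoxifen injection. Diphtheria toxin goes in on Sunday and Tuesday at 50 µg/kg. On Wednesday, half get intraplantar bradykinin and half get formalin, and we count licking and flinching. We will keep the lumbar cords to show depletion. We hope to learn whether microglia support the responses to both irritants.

The main change is to move Wednesday's session to Friday. Your 25-day gap will not save the macrophages in the dorsal root ganglia. They die alongside microglia and can also promote pain, so Wednesday's scores would probably reflect both. Three days after the last dose, their numbers should have rebounded while the cord still lacks most of its microglia.

1. Treat Friday as provisional, because the timing is not widely replicated. Beforehand, sample about six mice per point, before toxin and on days 2, 3 and 4. Pick the first day with ganglion and skin counts near control and spinal counts low.
2. Check rotarod performance and baseline heat and touch thresholds against your toxin-treated controls.
3. Give each irritant on the test day itself and score within the hour.
4. Collect lumbar ganglia and paw skin as well as cords from these animals. Use F4/80 on skin and Iba1 on the rest.

Base your claim of selectivity on those sections. Losing only the late formalin response would not prove it, since macrophage depletion can look identical.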